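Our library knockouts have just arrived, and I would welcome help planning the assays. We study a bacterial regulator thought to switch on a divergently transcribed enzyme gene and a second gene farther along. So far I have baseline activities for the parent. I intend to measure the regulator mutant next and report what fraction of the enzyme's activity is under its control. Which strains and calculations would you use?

I would work in this order, with most care on the first two steps.

1. Trace the deletion from its construction primers. Whatever separates their homology arms in the parent is absent from your mutant. Look on both strands of an up-to-date annotation for neighboring genes and their control elements.
2. Rebuild if the enzyme gene or its control region is involved. Stay within the regulator's coding sequence, preserve the DNA between the genes, and sequence both joins. Otherwise, direct damage will pass for lost activation. This is why Keio ΔyqhC, which is also missing the front of yqhD, cannot measure regulation of that gene.
3. Run the verified mutant together with the parent and knockouts of the target, the second regulated gene and an unrelated gene replaced by the same cassette.
4. Divide the activity lost in the verified regulator mutant by that lost in the target knockout. If the regulator also changes other enzymes in your assay, measure its mutant's background separately with a regulator-target double knockout.
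5. Add back only the regulator on a plasmid, which should restore activity if the target is sound.

The last two steps rest on general genetic reasoning, so let your controls confirm them.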